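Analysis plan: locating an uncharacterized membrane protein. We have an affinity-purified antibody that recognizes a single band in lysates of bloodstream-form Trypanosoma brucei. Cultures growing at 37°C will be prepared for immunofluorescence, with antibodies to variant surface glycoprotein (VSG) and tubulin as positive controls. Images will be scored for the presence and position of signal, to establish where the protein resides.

A quick reading of warm-fixed cells could wrongly score a surface protein as absent. Formaldehyde at 37°C apparently cross-links VSG into a barrier over shorter proteins. Triton does not open it, and both planned controls still stain.

We will therefore chill cells before they meet fixative, diluting them with five volumes of ice-cold buffer containing glucose and washing at 4°C. They will then be fixed in 3% paraformaldehyde at 0°C for 10 minutes. Because evidence for this effect is limited, we will image a 37°C preparation alongside, using identical settings.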